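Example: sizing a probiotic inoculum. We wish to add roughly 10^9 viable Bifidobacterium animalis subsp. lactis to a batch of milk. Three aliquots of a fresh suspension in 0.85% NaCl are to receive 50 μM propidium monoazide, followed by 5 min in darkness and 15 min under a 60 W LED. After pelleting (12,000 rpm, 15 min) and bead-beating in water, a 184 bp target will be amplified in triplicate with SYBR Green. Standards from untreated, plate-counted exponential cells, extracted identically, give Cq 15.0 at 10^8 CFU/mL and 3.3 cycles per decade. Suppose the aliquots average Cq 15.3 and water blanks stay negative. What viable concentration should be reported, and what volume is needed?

Propidium monoazide enters cells with damaged membranes and, after illumination, prevents their DNA from amplifying. The remaining signal is converted to CFU equivalents through the standards, so the calculation depends on dead cells being adequately suppressed and on samples and standards giving similar signal per viable cell.

Suppression can be incomplete with a short target such as 184 bp. However, this matters mainly when dead cells greatly outnumber live ones. As a rough illustration, even if a fifth of the cells were dead and a tenth of their signal survived, the overestimate would be under 3%. A fresh suspension in clear saline should be mostly intact and allow good light penetration, so this is unlikely to affect the dose.

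The standards also differ from the samples in receiving no dye. That would matter if they contained many dead cells, or if the dye substantially reduced the signal from live ones. Exponential cultures are predominantly viable, and intact cells largely exclude the dye at 50 μM. Unbound dye is inactivated by light and mostly discarded with the supernatant before lysis, while identical extraction largely cancels recovery losses. Any remaining bias should be modest against a target of roughly 10^9 cells.

The sample is 0.3 cycles later than the 10^8 CFU/mL standard, which corresponds to 0.3/3.3, or 0.091 decades lower. The concentration to report is therefore 10^7.91, or about 8 × 10^7 viable cells/mL, expressed as CFU equivalents by PMA-qPCR. Dividing 10^9 by 8.1 × 10^7 gives 12.3 mL, so about 12 mL of the well-mixed, untreated suspension should be added to the milk.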